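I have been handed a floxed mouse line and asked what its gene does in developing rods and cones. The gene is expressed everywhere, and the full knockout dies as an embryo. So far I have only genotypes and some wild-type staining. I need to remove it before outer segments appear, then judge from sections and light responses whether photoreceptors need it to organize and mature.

First I must secure the 219-kb BAC-Crx-Cre and verify the construct. The 12-kb promoter version would also strip this gene from pigment epithelium and parts of the brain, risking whorls and sickly animals that I might blame on photoreceptors. With the BAC driver, layers and growth can stay normal even though outer segments never form. Light responses could fail either way, so they won't alert me. Since the evidence covers only one gene pair, I will run a tdTomato cross and see for myself that photoreceptors light up while pigment epithelium stays dark.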